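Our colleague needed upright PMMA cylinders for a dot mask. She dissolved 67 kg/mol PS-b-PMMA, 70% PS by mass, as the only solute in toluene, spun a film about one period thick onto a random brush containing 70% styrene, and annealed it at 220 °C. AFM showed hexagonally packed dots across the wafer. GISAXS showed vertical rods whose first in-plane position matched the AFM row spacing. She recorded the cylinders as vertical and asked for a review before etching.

The casting solution contained only the copolymer, so this is a neat film, and the usual brush rule applies. A brush with about 70% styrene is the standard choice for standing PMMA cylinders upright.

That rule can fail when a large share of the film, around half, is homopolymer of about 1 kg/mol. Such short chains probably gather at the substrate and change which arrangement is favored there, so cylinders can lie flat on this same brush. Her film has no added homopolymer to do that, and there is no reason to reverse the prediction or reassign the first peak.

Her reading is sound. The composition is that of a cylinder former, the brush suits it, and the surface image and scattering agree. She can take the first in-plane peak as q*, report the row spacing as 2π/q*, and multiply that by 2/√3 for the distance between cylinder centers. She should go ahead with the usual PMMA removal and inspect the finished mask as she normally would.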